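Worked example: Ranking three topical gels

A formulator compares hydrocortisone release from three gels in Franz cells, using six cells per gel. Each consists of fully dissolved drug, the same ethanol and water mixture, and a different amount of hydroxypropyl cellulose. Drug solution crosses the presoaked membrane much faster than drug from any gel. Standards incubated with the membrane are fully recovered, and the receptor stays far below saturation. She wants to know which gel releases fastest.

A solution control can mislead when the donor contains lipid vesicles. These may associate with the membrane to an extent that depends on composition, creating an apparent delay. Such products need rate, lag and retention compared across membranes for every formulation.

These gels contain only dissolved drug, solvent and thickener, so there are no vesicles to cause that effect. The recovery and solution checks address the ordinary concerns of drug binding and membrane resistance. The formulator can keep her membrane and analyze the existing run.

For each cell, she calculates cumulative release as Q = (CV + vS)/A. Here C is the latest concentration, V the receptor volume, v the volume withdrawn, S the sum of previous concentrations and A the exposed area. She regresses the linear part of Q on the square root of time, then compares mean slopes using confidence intervals for their differences. The steepest slope identifies the fastest gel, provided the difference exceeds the uncertainty. This ranking describes release from the vehicle and need not match permeation through skin.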